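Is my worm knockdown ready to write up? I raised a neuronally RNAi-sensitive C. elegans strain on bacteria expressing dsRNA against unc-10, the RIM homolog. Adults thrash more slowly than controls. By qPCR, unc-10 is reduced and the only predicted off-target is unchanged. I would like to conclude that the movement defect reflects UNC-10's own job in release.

First measure the partners whose loss would also slow worms, especially unc-13, unc-2 and rimb-1. Prolonged silencing of one active-zone gene can deplete another nearly as much as targeting it directly, and sequence-based predictions cannot reveal that coupling. In flies, Rbp RNAi roughly halves unc-13 message, although worms may differ. Run the partners against matched controls and stable references, accepting them as preserved only if their confidence intervals exclude meaningful decreases. Check any drop by staining, and report it as part of a combined perturbation.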